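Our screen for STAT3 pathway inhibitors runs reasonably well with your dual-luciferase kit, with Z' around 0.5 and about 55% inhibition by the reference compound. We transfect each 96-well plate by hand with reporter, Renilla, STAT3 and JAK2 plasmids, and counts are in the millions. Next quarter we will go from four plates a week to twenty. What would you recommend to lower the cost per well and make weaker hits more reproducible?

Start by transfecting in bulk with much less JAK2 and STAT3 plasmid. You have signal to spare, and overdriving the pathway may be limiting inhibition.

1. Compare current JAK2 and STAT3 amounts with threefold, tenfold and thirtyfold less, balancing with empty vector. Also try omitting both and stimulating with 10 ng/mL oncostatin M or IL-6 for six hours, if your cells respond. Choose by Z' and reference compound potency.
2. Transfect one suspension and dispense it across all plates to reduce well variation. Freezing a large, validated batch also improves consistency between weeks.
3. Test half and quarter volumes of both detection reagents in white plates, scaling lysate to match and checking firefly quenching. This is probably your largest saving, and tens of thousands of counts are usually ample.
4. Put eight vehicle and eight reference wells on every plate, and retest weak hits at three doses on another day. Inspect Renilla separately to catch toxicity, and counterscreen against constitutive firefly.

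If inhibition still plateaus at 55%, try 1 µM ruxolitinib to see whether your reference is simply a partial inhibitor. Run old and new conditions together on three days before scaling up. For screening beyond next quarter, a stable reporter line would eliminate transfection altogether.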